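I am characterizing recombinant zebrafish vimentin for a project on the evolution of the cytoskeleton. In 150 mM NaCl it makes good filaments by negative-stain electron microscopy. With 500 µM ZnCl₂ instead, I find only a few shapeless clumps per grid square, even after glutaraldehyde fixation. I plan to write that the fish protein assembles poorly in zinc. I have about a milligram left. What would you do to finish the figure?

Nearly empty grids arise either when little assembles or when the product fails to stay on the grid. Zinc can turn vimentin into long, thick bundles that negative staining misses even after fixation. They probably adsorb poorly or wash away, although that explanation is untested. Before writing your conclusion, assemble the protein directly on glass and look at it without transfer or washing.

1. Prepare 10 µM protein in 5 mM PIPES, pH 7.0, with 0.1 mM DTT.
2. Put 5 µL on a slide, add 5 µL of 1 mM ZnCl₂, and mix with the tip to give 500 µM zinc. Make another slide with 5 mM stock, giving 2.5 mM.
3. Add coverslips and wait about 15 minutes at room temperature, without letting the samples dry.
4. Search wide fields for fibres by differential interference contrast before zooming in.
5. Compare slides with no added salt, zinc without protein, and 150 mM NaCl. Keep electron microscopy for the NaCl filaments, which are below optical resolution.
6. Spin a parallel zinc reaction at 100,000 × g for 30 minutes and run pellet and supernatant on a gel. Pelleted protein suggests that your grids missed the product.
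7. Confirm that any fibres contain protein. Label vimentin with a tenfold molar excess of FITC for 15 minutes, desalt, mix 1:4 with unlabelled protein, and assemble on a slide for confocal imaging.
8. Test for associated zinc in an unlabelled reaction by adding 1 mM Zinquin acid before the coverslip. Excite near 360 nm and collect at 450–520 nm.
9. Treat the 500 µM reaction with 1 mM TPEN for 30 minutes. Disorganized fibres and falling Zinquin fluorescence argue against irreversible aggregation.

Bundling is best documented for hamster vimentin, so titrate zinc for your fish protein. Glass and mixing may affect bundle shape, and these concentrations far exceed free zinc in cells.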